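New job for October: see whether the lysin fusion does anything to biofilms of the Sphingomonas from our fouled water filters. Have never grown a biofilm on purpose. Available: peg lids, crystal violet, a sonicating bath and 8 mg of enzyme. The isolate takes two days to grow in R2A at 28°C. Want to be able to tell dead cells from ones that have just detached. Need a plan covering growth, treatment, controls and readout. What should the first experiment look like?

I'd start with one dose series on established peg biofilms, counting viable cells both on the pegs and in the treatment liquid. Crystal violet stains live cells, dead cells and matrix alike, so it can't separate killing from detachment.

First, do a growth run without enzyme. Dilute a two-day culture to an OD600 of 0.05 in R2A broth, add 150 µL per well, and fill the outer wells with sterile medium. Incubate the lids at 28°C and about 100 rpm in a humid box, testing at 48, 72 and 96 hours. Take the earliest time giving consistent staining and ideally 10^6 CFU per peg. Compare 5, 10 and 20 minutes of sonication for recovery too. If attachment is poor, replace the medium daily and grow longer.

For treatment, rinse the pegs gently and move them into 200 µL of enzyme at 0, 10, 50 and 250 µg/mL for four hours at 28°C, in a buffer where it is active. Use six pegs per condition, three for counting and three on a separate lid for staining. Match the storage buffer throughout, and include heat-inactivated enzyme, sterile pegs, pretreatment counts and 0.1% hypochlorite as a kill control, neutralised with thiosulfate. Treat planktonic cells alongside to check that the isolate is susceptible in that buffer. This uses about 1 mg. If the planktonic cells survive, retest them in 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0, for up to 12 hours with matching controls, since even a salt-free buffer can hide a fusion's activity.

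Afterwards, keep the treatment liquid and rinse, and sonicate the pegs into fresh buffer. Sonicate the liquids too, since detached clumps count as single colonies and mimic killing. Dilute promptly to limit further enzyme action, spot 10 µL of tenfold dilutions on R2A, and count after three to five days. Stain the other lid with 0.1% crystal violet for 15 minutes, rinse, elute in 30% acetic acid and read at 590 nm.

Add up the peg, liquid and rinse counts. Fewer cells on the peg with the same total as the buffer control means detachment, while a lower total means killing.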